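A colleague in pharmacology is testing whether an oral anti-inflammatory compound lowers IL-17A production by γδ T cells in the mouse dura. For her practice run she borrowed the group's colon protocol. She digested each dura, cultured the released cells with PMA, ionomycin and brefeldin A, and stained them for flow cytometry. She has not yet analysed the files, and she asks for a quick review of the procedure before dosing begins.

An IL-17A percentage comes from whichever cells survive both extraction and several hours of stimulation. A dura has few to begin with, so losses make the figure noisy, and uneven losses could imitate or hide a drug effect.

The main correction is to stimulate the dura while it is still in one piece. Dural cells reportedly fare substantially worse when dissociated beforehand. She should immerse each membrane in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for 4 hours at 37°C in 5% CO₂. Digestion follows, with 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C, and then filtering, washing and staining.

Her existing files may be usable, as digesting first can work. The benefit of switching has been described by a single laboratory and never quantified, so before dosing she should run matched duras both ways and examine viability, live γδ counts and signal over an intact control given only brefeldin A. Colon samples should still be stimulated as suspensions.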